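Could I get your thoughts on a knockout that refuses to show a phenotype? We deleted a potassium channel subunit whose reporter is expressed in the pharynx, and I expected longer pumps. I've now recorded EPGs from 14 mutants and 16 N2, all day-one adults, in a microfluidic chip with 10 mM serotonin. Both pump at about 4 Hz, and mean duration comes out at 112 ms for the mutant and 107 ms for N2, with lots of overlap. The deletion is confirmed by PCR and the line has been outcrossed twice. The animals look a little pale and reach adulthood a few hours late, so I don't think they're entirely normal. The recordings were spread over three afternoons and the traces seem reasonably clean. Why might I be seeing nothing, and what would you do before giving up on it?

My best bet is that serotonin is masking the phenotype. At 10 mM it drives fast pumping and shortens pumps, partly through the M3 neurons, so one missing potassium current may hardly matter.

Record on OP50 without serotonin, or try 0, 1 and 2 mM. Use about 20 worms per genotype, staged from L4 and interleaved, with eat-4 as a long-pump control. Compare durations at matched rates, and check each worm's longest pumps, which means can hide. You can try that on your existing traces today.

Also hand-score, blind, to the small r spike after R, since standard E to R duration can miss prolonged terminal bulb contraction. Evidence for this is mixed, so check by filming the grinder.

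If that shows nothing, test for redundancy by removing M3 transmission with an eat-4 double mutant. Also film bead uptake, since pale, slow worms may feed poorly despite normal electrical timing. Two outcrosses can leave background mutations, so confirm any phenotype by rescue or a second allele.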